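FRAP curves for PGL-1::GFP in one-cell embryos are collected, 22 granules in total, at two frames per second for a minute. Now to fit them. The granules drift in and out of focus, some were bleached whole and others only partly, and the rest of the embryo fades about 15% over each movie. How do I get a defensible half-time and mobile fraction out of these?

Double-normalise each trace, fit granules individually, and analyse whole and partial bleaches separately. Whole bleaches report exchange with the cytoplasm, while partial ones also include internal mixing. I'd use the whole bleaches for your main result.

Deal with focus first, using exclusion rules set before fitting. Track each granule with a fixed-size region, by hand or with TrackMate, and drop frames where it blurs or its apparent width changes by more than about 20%. Reject traces missing the prebleach frames, early recovery or most of the tail. A single plane can't be reliably corrected for defocus.

Subtract the background outside the embryo, divide the granule signal by the whole-embryo signal in each frame, and scale the prebleach mean to 1. That handles the 15% fade. Unbleached granules processed the same way should stay flat, and their scatter shows how much noise the drift adds.

Fit F(t) = F0 + (P − F0)(1 − exp(−kt)), where time zero is the first postbleach frame, F0 is the intensity then, and P is the plateau. The half-time is ln(2)/k and the mobile fraction is (P − F0)/(1 − F0). Add a second component only if the residuals show the same systematic pattern across granules.

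A minute supports a mobile fraction only if the half-time is under roughly 12 to 15 seconds. If curves are still climbing, both parameters are poorly constrained, so report the percentage recovered at a fixed time, such as 50 seconds. For partial bleaches, give an apparent half-time along with the bleached area.

Show every granule, with the median and a confidence interval bootstrapped by embryo, and state how many you excluded. Plot half-time against diameter too, since larger granules tend to recover more slowly. If fewer than about eight to ten whole bleaches survive, collect more at one cell-cycle stage, using ten prebleach frames and a small z-stack every two seconds for two to three minutes.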